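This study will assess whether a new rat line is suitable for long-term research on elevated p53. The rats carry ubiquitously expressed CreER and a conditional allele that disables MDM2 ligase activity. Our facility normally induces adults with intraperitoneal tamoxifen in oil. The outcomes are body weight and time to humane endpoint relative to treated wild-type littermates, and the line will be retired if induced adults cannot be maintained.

Viability will be judged after subcutaneous induction. In mice with similarly primed p53, intraperitoneal delivery can injure the mutant gut and mimic genetic lethality, which treated controls cannot reveal.

That evidence is slight and may not extend to rats. A small approved pilot will therefore test both routes in both genotypes at one rat-appropriate dose, with daily weighing. Gut histology, allele-specific PCR and p53 staining will follow on days 5 and 10. If recombination is comparable and only intraperitoneally dosed mutants sicken, we will classify the illness as route-dependent and keep the line.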